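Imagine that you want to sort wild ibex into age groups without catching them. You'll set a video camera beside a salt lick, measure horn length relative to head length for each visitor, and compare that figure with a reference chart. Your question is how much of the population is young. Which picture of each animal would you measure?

Anything tilted out of the image plane looks shortened, even in perfect focus. That is probably why Pacific walruses scored at 4–15 years from one aerial still tend to come out too young. Whether ibex ages slip similarly needs testing. For about forty animals, measure the first acceptable frame twice and an independently chosen best frame once, blind and shuffled. One picture suffices if frames differ no more than repeats. Until you know that, compare many frames, measure the one most square to the horn, and keep your age groups broad.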